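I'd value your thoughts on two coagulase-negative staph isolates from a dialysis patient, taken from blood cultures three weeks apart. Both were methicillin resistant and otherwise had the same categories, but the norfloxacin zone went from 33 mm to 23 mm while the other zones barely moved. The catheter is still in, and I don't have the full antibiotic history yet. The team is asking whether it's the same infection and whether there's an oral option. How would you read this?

I'd treat this as a persistent catheter infection until shown otherwise, possibly with emerging quinolone resistance. Although 23 mm passes the EUCAST screen, an isolated 10 mm drop suggests a target mutation or increased efflux, particularly if the patient received a quinolone. Ask the dialysis unit and pharmacy, as those doses are easily missed.

The main alternative is a second strain, either a new infection or a contaminant, since matching categories are weak evidence of identity. Run MALDI on both, review how many sets were positive, and repeat the discs side by side with levofloxacin and moxifloxacin MICs. Different species rules out simple relapse, while matching species would need sequencing to settle it.

I wouldn't offer a quinolone on this screen result, even with rifampicin. If MALDI gives S. pettenkoferi, its norfloxacin zones are normally so large that 23 mm can already mean levofloxacin resistance, which the MIC will settle. The usual treatment is intravenous vancomycin dosed around dialysis, or daptomycin. Recurrence favours removing or exchanging the catheter, with an antibiotic lock plus systemic treatment if salvage is necessary in a stable patient. Take paired catheter and peripheral cultures now, and consider echocardiography, especially if they remain positive.

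Once cultures clear and the source is controlled, linezolid is the likeliest oral option if susceptible. Involve the infection specialists, check for serotonergic drugs, and monitor platelets at least weekly, because thrombocytopenia is commoner in renal failure.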